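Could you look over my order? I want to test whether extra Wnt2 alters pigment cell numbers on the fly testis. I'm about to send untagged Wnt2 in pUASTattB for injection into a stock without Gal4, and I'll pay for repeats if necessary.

Repeating injections usually cures bad luck, but this construct can itself kill larvae and pupae, presumably by making Wnt2 without a driver. Once that happens, repeats, lower DNA concentrations and colder incubators get you nowhere. Labs don't all see the same thing with its relative Wg, which sometimes gives good pUASTattB lines, so follow survival in your first 200 to 300 embryos against a matched GFP construct. Redesign if deaths are much higher and founders absent. Change your order now to Wnt2 in pJFRC81-Insulated-GGA at ZH-86Fb, which does give lines.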